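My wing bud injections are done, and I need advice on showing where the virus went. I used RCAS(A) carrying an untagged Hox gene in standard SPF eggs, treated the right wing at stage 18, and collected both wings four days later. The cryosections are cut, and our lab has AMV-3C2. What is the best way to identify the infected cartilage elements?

Most people would stain Gag with AMV-3C2 and compare against the left wing or a few uninjected embryos. However, SPF embryos commonly express endogenous Gag in clone-like patches that vary between individuals, so blank controls cannot validate your right wing. How often this affects limbs is unknown.

Score the subgroup A envelope, which the endogenous subgroup E loci lack. Use chicken anti-A serum, starting at 1:5000 overnight at 4°C, with fluorescent anti-IgY, or use an A-specific gp85 in situ probe. Validate on known infected and uninjected wings, adding a secondary-only control for the antiserum.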